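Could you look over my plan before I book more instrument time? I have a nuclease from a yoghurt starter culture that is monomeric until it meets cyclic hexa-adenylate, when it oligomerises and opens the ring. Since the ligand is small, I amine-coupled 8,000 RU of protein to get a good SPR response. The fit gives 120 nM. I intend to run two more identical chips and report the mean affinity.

Spend that time varying the loading, since identical chips would repeat any bias. Closely packed monomers can form active enzyme, and the fit reads product release as ligand falling off. Binding could be over tenfold tighter than it looks, though precedent is thin.

Couple about six twofold dilutions, starting at 1 µM protein. On every surface, measure both the natural ring and an analogue that HPLC shows your enzyme cannot cut. Plot fitted KD against immobilised RU. Report the value where the natural ring's KD stops falling, checking that the analogue gives about that value throughout.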